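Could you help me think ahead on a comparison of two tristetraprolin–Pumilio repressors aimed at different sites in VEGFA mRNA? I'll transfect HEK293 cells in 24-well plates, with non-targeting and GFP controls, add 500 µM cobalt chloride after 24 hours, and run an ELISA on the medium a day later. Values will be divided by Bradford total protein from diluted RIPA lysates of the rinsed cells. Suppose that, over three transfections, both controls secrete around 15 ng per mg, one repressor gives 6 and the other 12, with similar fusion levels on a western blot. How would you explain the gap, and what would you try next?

The denominator catches my eye first, because the detergents in RIPA interfere with the Bradford assay. To create this gap, though, they would have to distort one repressor's protein reading twofold relative to the other's. Your lysates are diluted and share the same buffer, so any residual interference should be small and similar throughout. Rinsing also removes serum protein. I would take the values as they stand: one repressor lowers secreted VEGFA by about 60% and the other by about 20%, with the smaller effect less certain until you see the spread across transfections.

With similar fusion levels and the same tristetraprolin effector, the likeliest explanation is that the stronger repressor occupies its site more of the time. The Pumilio domain reads single-stranded RNA, so a site buried in a hairpin or covered by another protein is a poor target. The VEGFA 3′ UTR is heavily used by regulators such as HuR and hnRNP L, particularly under hypoxic signalling. Reprogrammed Pumilio domains also vary in affinity, even for their intended sequences. Position could contribute too, by affecting how well the effector works or whether the site is retained in alternatively polyadenylated transcripts.

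Next, I would test each fusion on a luciferase reporter carrying its own target in the same unstructured context, alongside a mutated-site control. If the weaker one still lags, its binding domain is probably responsible, and a binding assay would confirm that. If they perform equally, the native site's accessibility or position is the better explanation. RT-qPCR for VEGFA would show whether the fall in secretion follows mRNA loss.

For stronger knockdown, design a few more repressors against predicted open regions near the better site, and try the existing pair together at the same total DNA dose. Since untransfected cells keep secreting VEGFA, 60% may already be approaching the limit set by your transfection efficiency.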